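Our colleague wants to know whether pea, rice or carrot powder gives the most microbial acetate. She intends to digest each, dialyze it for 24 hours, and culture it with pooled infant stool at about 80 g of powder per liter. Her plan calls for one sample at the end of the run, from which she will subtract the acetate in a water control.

The plan needs a sample from every vessel immediately after inoculation. Cultures like these often begin with different acid levels despite dialysis, and her subtraction would count any initial excess as acetate made during the run. She should compare the starting values with the food effects she hopes to resolve. If the starting gaps are negligible, her calculation can stand. If they are appreciable, she should first try subtracting each vessel's own starting value, then the control's change, and compare the three powders on that net gain, with baselines reported.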